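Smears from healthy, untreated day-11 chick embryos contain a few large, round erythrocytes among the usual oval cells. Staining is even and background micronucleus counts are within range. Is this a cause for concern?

No, this is normal at day 11. The large, round cells are almost certainly primitive erythrocytes, the first red cell generation formed in the yolk sac. Definitive erythrocytes begin replacing them at around day 5 and dominate by day 11, but a small number of primitive cells are still circulating. With healthy embryos, even staining and normal background counts, there is nothing to fix.

You can recognise them by their size, their abundant, well-haemoglobinised cytoplasm and their relatively small, round nucleus. Immature definitive cells can also look round, but they generally have bluer cytoplasm and a larger nucleus for their size.

Carry on scoring your usual number of definitive erythrocytes, typically 1,000 polychromatic and normochromatic cells per egg. Leave primitive cells out of both the micronucleus count and the denominator, even when one contains a clear micronucleus, because they are a separate population with a different division history. A few reference photographs beside the microscope will help everyone draw the same line.

Expect their proportion to vary a little between eggs. If they ever become noticeably more common across a whole batch, the embryos are probably slightly behind in development, and setting time and incubator temperature would be the things to check.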